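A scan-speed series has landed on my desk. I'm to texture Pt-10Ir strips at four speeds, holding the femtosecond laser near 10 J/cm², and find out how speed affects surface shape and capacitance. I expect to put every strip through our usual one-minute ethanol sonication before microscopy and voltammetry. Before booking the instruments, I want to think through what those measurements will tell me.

Each image and capacitance value comes from two treatments in succession: the laser builds a surface and litters it with nanoparticles, then cleaning decides what stays. At my fluence, the usual minute of sonication carries off actual texture, in fragments reaching about 10 µm. Plenty of roughness survives, so with only final images I could credit scan speed for something the bath did.

CO₂ snow is the better choice here. It clears the visible loose particles, stabilizes the shape comparably over short cycling runs, and leaves higher capacitance and usually higher charge storage. It still removes fragments up to about 4 µm, so I'll image marked locations before and after cleaning on a spare strip. Those pairs will reveal lost features, though they can't tell me whether breakage causes any capacitance difference.

Timing must stay fixed too, since spraying with the beam on costs about a sixth of the delivered energy and smooths the texture. At all four speeds, I'll write in segments and spray each after it is finished, at about 30° to the stage.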